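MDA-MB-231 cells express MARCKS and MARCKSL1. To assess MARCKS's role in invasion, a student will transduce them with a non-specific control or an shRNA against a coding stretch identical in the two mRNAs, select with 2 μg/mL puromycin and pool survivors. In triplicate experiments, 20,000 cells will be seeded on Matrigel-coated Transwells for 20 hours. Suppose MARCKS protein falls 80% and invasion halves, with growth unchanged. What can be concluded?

The thing to examine first is what this hairpin targets. An shRNA recognises sequence, and your chosen stretch is identical in MARCKS and MARCKSL1, both of which these cells express. You should therefore expect both to be silenced. Accessibility may differ somewhat between the mRNAs, but MARCKSL1 would have to be almost spared, or irrelevant to invasion, for you to ignore it. Neither is a safe assumption: it carries a perfect target site, and it is a related membrane-associated regulator of actin and cell movement.

Your controls don't separate the two. The non-specific hairpin accounts for transduction and puromycin selection, and the blot confirms loss of MARCKS without telling you about MARCKSL1. Unchanged growth makes a simple difference in cell number an unlikely explanation for halved invasion over 20 hours. Ordinary seed-mediated effects on other genes remain possible with any single hairpin, but they are less pressing than this built-in second target.

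You can conclude that this shRNA reduces Matrigel invasion by about half without affecting growth, most likely while depleting both MARCKS and MARCKSL1. You cannot assign the effect to MARCKS. Loss of MARCKS, loss of MARCKSL1 or their combined loss could each give this result.

To resolve it, have the student measure MARCKSL1 in the existing pools, then use at least two hairpins against sequences unique to MARCKS, such as divergent parts of its 3′ UTR, confirming that MARCKSL1 stays unchanged. A MARCKSL1-specific knockdown alongside would show that protein's contribution. Re-expressing shRNA-resistant MARCKS at near-normal levels should restore invasion in the MARCKS-specific knockdowns if MARCKS is responsible. Rescue of the double knockdown alone would be less decisive, because the two proteins may substitute for each other.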